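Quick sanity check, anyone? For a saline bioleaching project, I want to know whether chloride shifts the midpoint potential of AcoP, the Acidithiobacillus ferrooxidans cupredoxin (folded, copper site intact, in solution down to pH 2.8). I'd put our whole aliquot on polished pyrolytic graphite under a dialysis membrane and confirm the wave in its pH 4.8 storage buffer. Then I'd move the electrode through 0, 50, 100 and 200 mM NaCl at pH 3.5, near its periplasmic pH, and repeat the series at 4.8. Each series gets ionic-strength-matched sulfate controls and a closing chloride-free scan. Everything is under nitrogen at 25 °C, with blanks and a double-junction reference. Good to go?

Adding NaCl changes ionic strength and liquid junction potential as well as chloride concentration. The sulfate series addresses general screening, while the double junction limits chloride leakage and, with a suitable bridge electrolyte, keeps junction shifts small. Nitrogen and blanks cover oxygen reduction and graphite background, and the closing scans reveal drift within each series.

The evidence for acid stability, however, comes from dissolved AcoP, whereas the wave comes from protein contacting graphite, quite possibly adsorbed on it. Adsorption can loosen a fold, and acidification changes the charge of both protein and surface. A copper site that survives pH 2.8 in solution could therefore be altered at pH 3.5 on the electrode. This is only a risk, but midpoint potential is very sensitive to copper coordination, and a good initial wave at pH 4.8 does not exclude it.

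The proposed order makes that risk expensive. The whole aliquot would meet the harsher condition before any chloride data had been collected in the milder one. An irreversible change would then compromise both series. Nor would the closing chloride-free scan necessarily reveal it: if the change occurred promptly on acidification, the opening and closing scans at pH 3.5 would agree, both describing altered protein. The sulfate controls would share the same defect.

Reversing the order costs no protein and almost no time. Complete the pH 4.8 series first, including its sulfate controls and closing scan. Then hold the electrode in chloride-free pH 3.5 buffer for about the duration of a series and return it to pH 4.8. If the original midpoint and wave shape recover with little loss of signal, lasting damage is unlikely, and the pH 3.5 series can proceed. If they do not, keep the pH 4.8 result and reserve the lower pH for a solution titration with fresh protein.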